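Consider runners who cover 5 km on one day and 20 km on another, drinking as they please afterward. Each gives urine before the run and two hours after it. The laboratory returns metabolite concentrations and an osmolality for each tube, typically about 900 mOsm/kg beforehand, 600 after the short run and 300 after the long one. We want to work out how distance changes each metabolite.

A solute excreted in fixed proportion to total solutes has concentration C = kO, where O is osmolality. Division recovers k. A noise floor or imputed constant instead reads C = b, so division gives b/O. That rises 1.5-fold after the short run and threefold after the long one, imitating a distance effect.

On logarithmic axes, these cases have slopes of one and zero. Therefore, first confirm that each metabolite is quantifiable in the most dilute tubes. Then plot log C against log O, overall and within each distance and time. Divide where the slope is near one, and examine flat signals undivided.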